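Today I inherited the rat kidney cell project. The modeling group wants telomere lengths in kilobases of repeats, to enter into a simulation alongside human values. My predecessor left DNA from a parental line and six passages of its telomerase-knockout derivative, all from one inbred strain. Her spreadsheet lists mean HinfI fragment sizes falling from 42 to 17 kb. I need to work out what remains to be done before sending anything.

Those sizes include whatever lies between the last HinfI site and the repeats. In C57BL/6 mice that is roughly 10 kb, far more than in humans, and enough to make short telomeres look two or three times their length. If rats are similar, most of my 17 kb isn't repeats. I have no rat figure and can't borrow the mouse one. A warning in the spreadsheet won't reach the simulation either, so I have to measure the offset.

The passage series gives me the range I need. I'll digest all seven samples, quantify them by fluorometry afterward and put equal amounts on one pulsed-field gel. Loading matters especially, because brightness will stand in for repeat content. The late passages also go on a constant-field 0.7% gel, in case I'm missing fragments below about 5 kb.

After denaturing and hybridizing with a telomeric probe, I'll read background-subtracted intensities ODᵢ at lengths Lᵢ. Each lane gives a total, I = ΣODᵢ, and a mean, M = ΣODᵢ/Σ(ODᵢ/Lᵢ).

Then I'll fit M = S + kI separately for each gel. A fragment with no signal would have no repeats, so S estimates the average subtelomeric stretch. I want straight lines and compatible intercepts. Bands that stay put across passages could be interstitial repeats, which would distort the fit.

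The modelers will get M − S with its uncertainty, plus raw M, and must not use S for single chromosome ends. Their human inputs need their own correction or sequencing. I can check the ratio by quantitative FISH on a mixed slide, identifying the species by chromosome morphology.

If the last passage lands near S, I'll use nanopore sequencing of undigested DNA with an overhang-complementary adapter, measuring from adapter to subtelomere. Keeping only complete tracts favors short ones, so I'll take reads longest first until read length drops below the running median tract length, then report that median and the fraction under 3 kb.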